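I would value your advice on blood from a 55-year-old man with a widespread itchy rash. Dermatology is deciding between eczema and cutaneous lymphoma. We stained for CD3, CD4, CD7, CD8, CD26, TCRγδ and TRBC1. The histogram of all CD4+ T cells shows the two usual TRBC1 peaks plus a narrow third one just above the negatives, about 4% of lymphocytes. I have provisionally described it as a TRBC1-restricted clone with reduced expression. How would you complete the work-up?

A third peak like this can arise from a true clone, or from a common artefact of staining for TRBC1 alone. The artefact's mechanism is unsettled, but it occurs in benign samples, so eczema remains entirely possible. Even among real neoplasms with dim TRBC1, more than half may be TRBC2-restricted. Neither your clonal call nor your isoform assignment is therefore secure.

Amend the description to "TRBC1-dim subset, 4% of lymphocytes, possibly artefactual and indeterminate for clonality".

Next, rerun the panel with TRBC2 added to the tube. After removing γδ cells, look for a distinct CD4+ population through loss of CD7 or CD26 or altered CD3, keeping TRBC1 out of the selection. Record 200 events or more and display the two isoforms against each other, checking that the other T cells separate properly. More than 85% of either isoform supports a clone. Follow up weak surface CD3 or TRBC with a cytoplasmic stain.

If you cannot obtain TRBC2, request Vβ analysis or TCR gene rearrangement testing, and interpret it alongside the skin findings.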